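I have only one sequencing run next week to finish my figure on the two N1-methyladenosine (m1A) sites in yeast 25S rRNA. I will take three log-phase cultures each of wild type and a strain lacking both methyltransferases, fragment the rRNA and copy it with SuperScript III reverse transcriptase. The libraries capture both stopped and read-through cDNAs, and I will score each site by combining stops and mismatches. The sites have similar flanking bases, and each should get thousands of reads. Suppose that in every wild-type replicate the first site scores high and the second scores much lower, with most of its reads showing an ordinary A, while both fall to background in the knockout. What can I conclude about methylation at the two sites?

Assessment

A signal that appears in every wild-type culture and vanishes in the knockout is hard to explain through sequence-dependent pausing or preferred fragmentation, since both strains share the same rRNA sequence. Sampling noise is no better an explanation. With two thousand reads, the standard error of a proportion is at most about one percentage point, so both the signals and a large gap between them would be real.

What that gap measures is less clear. The knockout shows how an unmethylated site reads, but we have nothing showing how a fully methylated one reads at either position. The methyl group obstructs normal base pairing, yet SuperScript III can stop, insert a wrong base or insert the correct T and continue. That last outcome appears as an ordinary A. Our score is therefore roughly the methylated fraction multiplied by the chance of detecting each methyl group. A score of 25% could mean a quarter of the molecules are methylated and always detected, or all are methylated and detected a quarter of the time.

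Similar flanking bases make equal detection more plausible, but they do not establish it. The sites still differ in wider sequence, folding and surrounding modifications, which can influence how the enzyme passes a damaged pair and which cDNAs we recover. Such biases would repeat in every replicate. In addition, heat and alkali can rearrange m1A into m6A, which reads as A. Uniform conversion during preparation would not create the gap, although it would further weaken any estimate of absolute occupancy.

We could confidently conclude that both sites carry methyltransferase-dependent modification, consistent with m1A, and that the second gives a weaker reverse-transcription signature. We could not conclude that it is less methylated or mostly unmethylated, because there is a substantial risk that a nearly fully modified site would read this way. The figure should label the values as stop-plus-mismatch scores and leave the fraction methylated open.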